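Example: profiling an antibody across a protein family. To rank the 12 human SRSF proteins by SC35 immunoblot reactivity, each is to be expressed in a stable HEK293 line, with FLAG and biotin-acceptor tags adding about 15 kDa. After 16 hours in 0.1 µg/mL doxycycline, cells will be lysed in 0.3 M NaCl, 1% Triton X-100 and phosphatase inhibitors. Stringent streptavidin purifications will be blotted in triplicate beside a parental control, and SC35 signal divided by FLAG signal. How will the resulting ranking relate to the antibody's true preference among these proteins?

Dividing SC35 signal by FLAG signal gives reactivity per tagged molecule. Every protein carries the same FLAG epitope, so differences in expression, recovery and transfer largely cancel when both signals are read from the same band within the linear range.

The main chemical concern is that SC35 recognizes a phosphorylation-dependent epitope. Dephosphorylation after lysis, or extraction of an unrepresentative pool, could make a good target look poor. To reorder strong and weak binders, however, the loss would have to be severalfold and selective for particular family members. The proteins are made in human cells with their normal kinases, induction is modest, phosphatase inhibitors are present, and 0.3 M salt with Triton should release a substantial share of SR proteins. Distortion on that scale is unlikely. Native differences in phosphorylation are part of the reactivity being measured.

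Another possibility is signal from associated endogenous proteins, since SR proteins bind one another and SC35 can recognize other speckle proteins, notably SRRM2. A contaminant would have to survive stringent washing and migrate with the tagged protein. SRRM2 is far larger, the 15 kDa tag separates each construct from its endogenous counterpart, and the parental lane reveals bead background. Little signal should be misassigned.

The ranking should therefore track the antibody's true immunoblot preference among these 12 proteins as they are phosphorylated in HEK293 cells. Large differences should be reliable, while near ties and proteins at background cannot be ordered. The ranking does not establish the antibody's main target in whole cells, which may lie outside this family.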